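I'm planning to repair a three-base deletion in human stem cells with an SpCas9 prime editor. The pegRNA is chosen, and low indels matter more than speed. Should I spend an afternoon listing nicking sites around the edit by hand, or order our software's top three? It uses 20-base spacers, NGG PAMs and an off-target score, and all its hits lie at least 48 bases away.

Best answer: Spend the afternoon. Your software looks only where success is typical, and such searches consistently miss the exceptions. In RNA-binding assays, checking only a protein's expected gel band can similarly miss a minor, slower form that carries the bound RNA.

Here the unexamined sites have other PAMs. Your hits all nick unedited DNA too, which encourages indels, and the list makes it look as though nothing cleaner exists.

Ordinary SpCas9 can nick usefully at NAG, although the evidence is sparse and some guides may be inactive. Write out the repaired sequence and mark NGG and NAG on the strand opposite the pegRNA protospacer. Order guides that depend on the restored bases first, ideally with those within ten bases of the PAM. Test them before falling back on the software's picks, and require better correction than pegRNA alone, since a dead guide also looks clean.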